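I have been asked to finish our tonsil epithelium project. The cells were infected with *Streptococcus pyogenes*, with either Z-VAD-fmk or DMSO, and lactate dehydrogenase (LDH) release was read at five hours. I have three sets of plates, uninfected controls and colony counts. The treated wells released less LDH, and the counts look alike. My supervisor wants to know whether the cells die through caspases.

A quick yes could credit caspases with the work of a bacterial enzyme. In *Staphylococcus aureus*, the cysteine protease staphopain A promotes apoptosis-like epithelial death, and Z-VAD-fmk inhibits it. Early bacterial numbers don't depend on that enzyme, so counts would miss the effect. My organism also secretes a cysteine protease, SpeB. I should test for cross-inhibition before assuming it.

First I'll titrate the drug against purified SpeB with a fluorogenic substrate, spanning our working concentration, alongside vehicle, no-enzyme and E-64 controls.

Then I'll borrow wild-type, SpeB-deficient and complemented strains. For each, protection is 1 − (drug LDH / vehicle LDH), with matched uninfected values subtracted. I must sample until the mutant causes measurable lysis. If the drug still protects there, it has another target, possibly caspases, cathepsins or calpains. If protection disappears, either it was inhibiting SpeB or caspases act downstream.

Caspase knockouts, plus imaging to see whether activation precedes rupture, will address the host side. For now I'll report reduced LDH release with the target unresolved.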